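An unchanged result doesn't mean an unchanged mechanism. Take away one way of getting there, and you may simply be watching another.

Think of endothelial cells growing in serum. Two proteases trim their surface protein annexin A2, at nearly the same place. Inhibit either and you still see shortened protein on your blot, so you might acquit an enzyme that really does cut it.

Or think of fly memory neurons made to express a bacterial sodium channel. After several days they hardly spike, yet their axons can give ordinary calcium responses. Slow voltage swings, helped by local compensation, probably let the calcium in. Both readouts conceal what produced them.

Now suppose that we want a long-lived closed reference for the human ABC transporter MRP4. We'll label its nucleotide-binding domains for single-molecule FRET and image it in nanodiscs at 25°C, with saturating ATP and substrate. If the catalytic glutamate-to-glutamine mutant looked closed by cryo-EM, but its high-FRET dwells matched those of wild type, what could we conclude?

We've knocked out one step and timed only the final event, which another mechanism could be delivering. Hydrolysis is our inhibited protease, or our missing spikes. Opening is our band, or our calcium. And the likely stand-in is closure running backwards. So we couldn't conclude that the mutation had failed, or that wild type opens without hydrolysis. For MRP4 this explanation is a suspicion, but it's what happens in bovine MRP1, where both proteins reopen after about 30 seconds.

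Provided that the dwells ended in real openings rather than bleaching, we could conclude that this mutation buys no extra time closed. Cryo-EM wouldn't contradict us, because it counts molecules without timing them. For our reference, we should also try wild type with 1 mM orthovanadate, 5 mM Mg-ATP and substrate, remembering that vanadate leaves some transporters mainly open. Measure closed occupancy and dwell time for both candidates. Dim the laser and correct for bleaching, so that dye failure can't make the dwells look alike, and accept only a candidate that clearly outlasts untrapped wild type.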